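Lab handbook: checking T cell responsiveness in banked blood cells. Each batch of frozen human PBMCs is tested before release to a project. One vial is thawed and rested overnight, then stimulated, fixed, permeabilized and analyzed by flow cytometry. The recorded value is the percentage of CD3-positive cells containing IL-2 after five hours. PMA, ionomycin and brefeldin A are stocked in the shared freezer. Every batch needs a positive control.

1. Confirm the endpoint, because it determines the stimulus. PMA alone activates essentially all T cells when the readout is IκBα or phospho-p65 at 30 minutes. This test measures IL-2 production, which also needs calcium signaling, so the standard pairing applies.
2. Add 50 nM PMA and 1 µM ionomycin to supply both signals.
3. Incubate for five hours at 37°C, including brefeldin A for the last four so that IL-2 stays inside the cells.
4. Gate IL-2-positive cells against a vehicle tube with brefeldin A, which defines background.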